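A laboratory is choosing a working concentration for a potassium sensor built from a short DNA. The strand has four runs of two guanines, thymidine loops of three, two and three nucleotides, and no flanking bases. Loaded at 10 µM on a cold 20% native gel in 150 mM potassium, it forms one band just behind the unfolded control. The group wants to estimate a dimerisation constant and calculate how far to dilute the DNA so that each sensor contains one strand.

Scoring this band as dimer could greatly inflate the constant and prescribe a needless dilution. A one-stranded, two-tetrad chair with anticlockwise lateral loops runs behind unfolded DNA, among multimers, through topology alone. Establish strand number before calculating anything.

1. Equilibrate annealed DNA in the cold for about two weeks. Rerun it beside duplex markers and the same strand in lithium, which slightly outruns unfolded DNA in potassium.
2. Heat and cool near 10 µM at 0.2°C per minute, following absorbance at 295 nm. Hysteresis indicates multimers. Its absence supports a monomer without proving it.
3. Record imino proton NMR spectra. Monomers give eight peaks, several above 12.0 ppm. Multimers lie mostly below 11.7 ppm, with at most about two higher. Symmetric dimers also give eight, so read the positions.
4. Transfer into D2O. Monomer signals vanish immediately, while some multimer signals survive overnight.
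5. Dilute DNA and potassium tenfold, separately. Monomer peaks gain relative intensity, often more clearly on lowering potassium.
6. Record circular dichroism. A slow monomer with a shallow 265 nm trough suggests the anticlockwise chair, as do these loop lengths. Fast monomers suggest clockwise chairs if the trough is shallow and baskets if it is deep. Confirm by two-dimensional NMR.

If a dimer is present, obtain concentrations from assigned NMR integrals, allowing for the protons contributing to each peak, and calculate K = [D]/[M]². Since [D]/[M] = K[M], a dimer obvious at 400 µM may be negligible at 10 µM. The sensor may already be monomeric. Report strand number with its evidence and concentrations.

These patterns apply to unflanked strands with thymidine loops of one to four nucleotides in 150 mM potassium. Loop pairing can alter folds, and the NMR criteria exclude three-tetrad monomers. Structural evidence for the slow chair is thin, which makes confirmation worthwhile.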